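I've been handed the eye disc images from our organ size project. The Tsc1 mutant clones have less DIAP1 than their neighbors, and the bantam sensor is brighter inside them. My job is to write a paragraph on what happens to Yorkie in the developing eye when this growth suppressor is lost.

Losing Tsc1 hyperactivates TOR. In wing discs, that lowers both these survival factors without detectably reducing Yorkie activity, so my two markers could share another cause. Localization alone won't settle it: TOR inhibition makes wing pouch Yorkie more nuclear and less phosphorylated while binding and output drop. The evidence is thin and may not transfer to eyes, so I'll test directly. I need several transcriptional reporters, each shown to dim with Yorkie knockdown here, and enhancer ChIP if readouts conflict. Until then, my paragraph reports only reduced DIAP1 and bantam activity.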